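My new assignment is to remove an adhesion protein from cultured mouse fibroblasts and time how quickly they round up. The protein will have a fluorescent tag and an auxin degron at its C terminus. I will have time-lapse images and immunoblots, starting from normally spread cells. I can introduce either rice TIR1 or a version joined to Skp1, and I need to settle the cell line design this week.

The usual move is to take the supposedly more efficient fusion and call untreated cells normal, which tests neither assumption. For C-terminally tagged GFP in budding yeast, the fusion is slower, although it avoids plain TIR1's roughly 30% loss without auxin. My protein in fibroblasts may behave differently. I will compare both receptors with untagged and tagged, receptor-free lines, measuring abundance and spreading before auxin and over time afterwards. If the tag itself is harmless, I will use plain TIR1 unless it leaks too much, and then the fusion only if it preserves my protein and removes it quickly enough.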